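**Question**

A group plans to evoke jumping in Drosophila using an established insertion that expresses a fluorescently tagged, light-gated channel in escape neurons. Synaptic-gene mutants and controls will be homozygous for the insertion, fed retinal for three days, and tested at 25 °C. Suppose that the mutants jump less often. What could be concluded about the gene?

**Model answer**

The design treats an engineered line as neutral toward the circuit under study. Such lines can have side effects that are then assigned to the experimental variable. In E. coli K-12, remnants of a native sugar pathway can obstruct an introduced one, possibly by competing for precursors, so the newcomer appears inefficient.

The insertion might similarly interfere with the escape neurons. If it harms mutants disproportionately, the gene's role in transmission will be overstated. We can conclude only that mutants respond less in this background.

Such harm is unproven in these flies, but occurs in C. elegans, where the channelrhodopsin transgene *wzIs30* inexplicably disrupts HSN neuron development in some homozygotes. Since controls may be less susceptible than mutants, one assays heterozygotes and inspects every genotype. The group should therefore cross insertion-homozygous males to otherwise identical females lacking it, for both mutant and control. They should compare neuronal anatomy and jumping in females with one and two copies. A deficit persisting with one copy and intact neurons would support a signaling role.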